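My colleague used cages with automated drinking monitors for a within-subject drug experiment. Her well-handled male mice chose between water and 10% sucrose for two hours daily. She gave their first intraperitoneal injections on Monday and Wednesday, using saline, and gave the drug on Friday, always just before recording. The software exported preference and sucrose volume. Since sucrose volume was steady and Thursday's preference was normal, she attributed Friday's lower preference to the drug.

Export the water channel before accepting that conclusion. An unfamiliar injection, including saline, can lower preference by increasing water drinking while sucrose stays steady. This can recur with alternate-day injections and vanish between them, so Thursday offers no reassurance. Compare Monday's and Wednesday's water with uninjected days. If it is higher, inject saline before sessions on consecutive days until water returns to its uninjected range, then retest against that baseline with concurrent vehicle controls. Evidence for this schedule is limited, so let water intake after injection decide when she proceeds.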